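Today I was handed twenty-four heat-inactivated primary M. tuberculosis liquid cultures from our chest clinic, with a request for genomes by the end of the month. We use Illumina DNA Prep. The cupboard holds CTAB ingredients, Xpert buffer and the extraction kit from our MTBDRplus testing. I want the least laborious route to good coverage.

My reads will come from tagmented double-stranded DNA, so alkaline GenoLyse looks unsuitable. Nevertheless, it can equal CTAB after purification and deserves a pilot.

I will lyse washed, DNase-treated cells, allowing ten minutes at 95°C. Then I will precipitate the clarified extract with a tenth-volume of 3 M sodium acetate and about five volumes of cold ethanol, wash and redissolve it, and finish with equal-volume AMPure XP.

I cannot generalise to Xpert buffer, whose high yields conceal unusable extracts. A 600 bp mycobacterial PCR will be my screen, and sequencing will settle it.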